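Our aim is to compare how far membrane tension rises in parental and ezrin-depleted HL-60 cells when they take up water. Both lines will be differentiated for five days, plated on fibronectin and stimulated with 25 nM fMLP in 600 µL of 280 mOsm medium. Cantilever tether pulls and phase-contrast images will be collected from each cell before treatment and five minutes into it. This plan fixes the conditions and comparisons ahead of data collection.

Dose selection will precede the genotype comparison. A conventional twofold dilution may fall within both lines' buffering capacity, making them appear equally unresponsive. We anticipate unchanged parental force and polarity at 140 mOsm, and increased force with depolarization at 70 mOsm. As the supporting data are few and experience differs across labs, the operator will verify both expectations.

Pilot dishes will receive 600, 1,080 or 1,800 µL of water with 25 nM fMLP, giving 140, 100 or 70 mOsm. We will select the highest osmolarity that reproducibly raises force within parental cells, using loss of leading edges as corroboration.

Eligible traces must show one breakage step within 15 seconds. Its height F gives apparent tension, T = F²/(8π²B), with bending rigidity B assumed constant at 2.7 × 10⁻¹⁹ J.

We will compare baseline tension, final tension and paired change between lines, because severe shock can erase initial differences. Doses without an effect will be reported as producing no detectable change at five minutes, which allows for small or short-lived increases.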